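Dear student,

An immunologist would naturally assume that a cell carrying CD3 is a T cell. Yet natural killer cells cultured with activated T cells collect CD3 on contact, and get thrown out of the count as T cells. A marker can go on staining after parting from what it identifies. Keep that in mind as we turn to your proposal.

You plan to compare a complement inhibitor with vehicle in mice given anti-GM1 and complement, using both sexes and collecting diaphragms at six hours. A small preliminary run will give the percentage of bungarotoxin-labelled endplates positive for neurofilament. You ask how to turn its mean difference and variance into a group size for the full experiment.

Your calculation also trusts a marker to certify its owner, and any marker that lingers will inflate the tally. Read neurofilament for CD3, and a healthy terminal for the T cell. Nothing is transferred here, but at six hours the neurofilament can be shattered and still visible. Vehicle mice would score too well, shrinking the difference until you ordered far too many animals or abandoned the drug.

Change the outcome before calculating anything. Agree on reference images, take at least 100 endplates per mouse by bungarotoxin alone, and score them blind. Divide the terminals with normal, continuous branching by the total of normal, fragmented and absent ones, so that fragments count as injury. Base your group size on how that percentage varies between mice and on the smallest improvement worth detecting.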